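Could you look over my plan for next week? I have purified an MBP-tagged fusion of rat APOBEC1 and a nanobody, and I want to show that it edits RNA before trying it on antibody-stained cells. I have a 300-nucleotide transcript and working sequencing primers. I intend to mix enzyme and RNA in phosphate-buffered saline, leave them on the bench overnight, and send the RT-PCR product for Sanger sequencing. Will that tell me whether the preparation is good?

Change both buffer and temperature, or good protein will probably look dead. Either 75 mM NaCl or incubation at 25 °C can erase the Sanger signal. Incubate for 16 hours at 37 °C in Tris buffer with about 20 mM total NaCl, counting what the protein stock brings. Expect only about 25% editing. On your cells, bind and wash in ice-cold saline to pause the enzyme, then restart it in warm, low-salt buffer. Experience elsewhere is mixed, so first check your fusion at 20, 50, 75 and 150 mM.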